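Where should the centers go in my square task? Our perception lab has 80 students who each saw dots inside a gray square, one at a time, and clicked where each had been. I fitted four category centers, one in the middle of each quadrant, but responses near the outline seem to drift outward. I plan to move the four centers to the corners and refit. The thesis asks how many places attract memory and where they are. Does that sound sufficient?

Fitting a few prototypes to single reproductions is standard, but it fixes the very count your thesis asks about. Your corner model changes the locations and keeps the untested four. It would still miss extra regions along the edges and collapse elongated ones into points. Single reproductions also carry so little bias that hundreds of responses can look uniform.

Use serial reproduction to estimate the full density:

1. Seed roughly 500 chains uniformly at random.
2. Present the square and dot for one second, leave a one-second gap, and take the click on a randomly shifted square.
3. Give each clicked position to a student who has not served in that chain. Shared biases build up with each handover.
4. Run about 20 generations, adding more if late generations still differ.
5. Smooth the final positions with a Gaussian about 0.025 of image size wide, using within-chain standard deviations as a guide. For more detail, average one Gaussian per chain, with that chain's mean and its covariance plus λ²I, taking λ around 0.015 to 0.02.
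6. Record where each region lies, how strong it is and how stretched it is. Keep only peaks that survive halving the chains and changing the width.

Expect more structure than four equal spots, with varying strength toward vertices and edges. Any count belongs to your smoothing and viewing conditions, so print them beside it. Cutting exposure to around a quarter of a second tends to give a simpler map.

Before calling the peaks attractors, test whether nearby errors share a direction above chance, because low noise alone can produce clusters. Assess precision with a separate grid of same-or-shifted judgments. Also confirm that random fillers do not change the map, and run within-person chains to see whether students share a prior.

If you cannot collect more data, write that four was assumed and may be an undercount.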